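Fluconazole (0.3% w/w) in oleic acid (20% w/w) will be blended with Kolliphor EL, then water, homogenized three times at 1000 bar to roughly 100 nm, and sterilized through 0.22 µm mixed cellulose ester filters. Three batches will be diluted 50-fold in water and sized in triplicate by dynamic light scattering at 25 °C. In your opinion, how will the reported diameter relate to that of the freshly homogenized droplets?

Dynamic light scattering converts the diffusion of droplets into an intensity-weighted hydrodynamic diameter. Two steps separate the homogenizer from that measurement: filtration and dilution.

The filter could in principle retain, split or merge droplets. To shift the mean appreciably, a substantial share of them would need to be near or above the pore size, or be poorly stabilized. At roughly 100 nm, these droplets are less than half the nominal 220 nm rating, and three passes at 1000 bar should leave only a small coarse tail. Mixed cellulose ester is hydrophilic, so the aqueous phase wets it, while the Kolliphor EL coating resists both sticking and coalescence. Most droplets should pass intact. Removing a few oversized ones may trim the mean and polydispersity slightly, but will not move the main population.

Dilution brings the oil to about 0.4%, which reduces multiple scattering and droplet interactions and makes the viscosity of water appropriate for the calculation. Oleic acid is far too insoluble for the droplets to dissolve at that concentration. Some fluconazole will move into the water, but the entire drug load is only 1.5% of the oil mass, so even complete loss would reduce the diameter by roughly 0.5%.

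The reported diameter should closely match that of the freshly homogenized droplets, at roughly 100 nm. Give it as the mean Z-average and standard deviation across the three batches, together with the polydispersity index.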